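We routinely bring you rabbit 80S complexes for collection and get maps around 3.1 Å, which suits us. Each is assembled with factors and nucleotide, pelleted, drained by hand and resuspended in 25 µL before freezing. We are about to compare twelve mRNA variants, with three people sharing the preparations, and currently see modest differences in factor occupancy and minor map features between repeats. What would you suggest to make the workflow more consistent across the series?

I would standardize the draining and resuspension first. Leaving 1 versus 5 µL of a 1 mM nucleotide mix gives roughly 40 versus 170 µM after adding 25 µL. Free factors carry over too, so this could alter occupancy and put stray nucleotide density in some maps.

1. Use single batches of ribosomes, factors and nucleotide in single-use aliquots, and check each mRNA's integrity and concentration.
2. Fix the spin conditions, aspirate, spin briefly and remove the last drop. Rinse once with 100 µL of cold resuspension buffer. A sucrose cushion removes more carryover, but can strip weakly bound factors.
3. Put a defined nucleotide concentration in that buffer if the factors need it, typically 0.1 to 0.5 mM with matching extra magnesium. Otherwise omit it throughout.
4. Normalize by A260, and fix the temperature and time from resuspension to freezing, since factors dissociate during that interval.
5. Randomize variants across people and days, including a reference mRNA in each batch.
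6. Classify pooled particles together, then compare state fractions by sample. If a shorter mRNA leaves part of the channel empty, free nucleotide may bind there, so try fitting it to any small, isolated density before calling that a variant effect.

Before starting, have all three people prepare the reference twice. Short collections will show the spread a variant must exceed, and a second person should repeat any hits. If the spread remains large, try freezing directly from the assembly reaction at 100 to 200 nM 80S.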